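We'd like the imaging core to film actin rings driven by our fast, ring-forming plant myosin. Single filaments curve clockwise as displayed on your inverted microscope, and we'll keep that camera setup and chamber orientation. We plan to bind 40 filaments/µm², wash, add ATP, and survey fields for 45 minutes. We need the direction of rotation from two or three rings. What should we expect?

The usual worry with handedness is a mirrored image, but your unchanged optics and orientation make rings and single filaments directly comparable.

Your loading is generous, and overdoing a necessary step can steer material away from the desired product. Harsh reduction of an antibody fragment, for example, gives it several lipid anchors instead of one, probably by exposing extra attachment sites. In your assay, exceeding about 15 filaments/µm² gives fewer, slower rings, apparently because crowding sustains the streams aligned by perfusion.

That would matter if you were measuring ring numbers or formation time. You need only the direction of a few, and rings turn the way single filaments curve. At your density they appear at roughly 20–25 minutes, comfortably within the session. Expect clockwise rotation, perhaps with a tenth of the filaments running backwards. We'll run it as you propose.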